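# Tag RNA photoaffinity probes after crosslinking

When you map a small molecule's RNA targets by photocrosslinking and pulldown, a probe with desthiobiotin preinstalled can capture substantial unrelated RNA. With Ribocil probes against the FMN riboswitch in purified *E. coli* RNA, pretagging gives similar target recovery but lower selectivity than clicking the tag onto an alkyne probe afterwards. Free ligand reduces target recovery about equally for both, so target competition alone misses the problem. When each is sequenced against its own ligand-free control, the pretagged probe can miss a target that the alkyne probe finds.

## Why it happens

The background needs no ligand. The tag or its linker probably makes weak RNA contacts that crosslinking then fixes. However, the alkyne route also adds a click reaction and a second precipitation, so copy the whole workflow before varying its parts. Background is one possible explanation for the sequencing miss, and low read coverage is another. Compared directly, the two probes give similar sequencing profiles.

## What to do

1. Use a diazirine-alkyne probe, with a matched ligand-free control at the same concentration.
2. Incubate with 5–10 µg of refolded RNA for 30 minutes at 37 °C in the dark, crosslink at 365 nm for 15 minutes, then ethanol-precipitate.
3. Click with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate for one hour at 37 °C.
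4. Precipitate again, capture on streptavidin, and use the ligand-free control as your sequencing baseline.

In this system, expect two- to threefold better selectivity by RT-qPCR, with some background remaining. The extra handling can lose about half the material, yet target recovery stays comparable at this input.

## How to check a pretagged probe

Pull down with the probe, its ligand-free version and DMSO at your working dose. Measure two unrelated transcripts and any known target by RT-qPCR. If the ligand-free version stays near DMSO, those transcripts show no sign of this problem. If it matches the full probe on unrelated RNA, well above DMSO, you have ligand-independent background.

## How far it reaches

The selectivity gap holds for one tag-linker design at 10–100 µM. The sequencing miss applies at 100 µM without rRNA depletion. Don't assume that either carries over to ordinary biotin, other ligands or linkers, lower doses or live cells. With scarce RNA, check recovery first.

## When pretagging is still right

A pretagged probe can still confirm a known target by RT-qPCR against its ligand-free control. For discovering targets by sequencing, crosslink first and click afterwards.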